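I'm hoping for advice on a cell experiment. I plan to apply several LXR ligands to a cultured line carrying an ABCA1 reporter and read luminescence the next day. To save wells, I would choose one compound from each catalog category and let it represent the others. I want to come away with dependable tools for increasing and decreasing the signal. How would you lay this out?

Reporter light reflects basal transcription plus whatever a ligand adds or removes, and catalog categories don't reliably predict which it does. In CCF-STTG1 cells, BE1218 partially activates an ABCA1 reporter while its fellow "inverse agonists" GSK2033 and SR9238 suppress it, so none can represent the set. Titrate every candidate in your own line and medium, alongside vehicle and T0901317. Compute 100 × (compound − vehicle)/(T0901317 maximum − vehicle), with SRC1 recruitment to LXRβ as backup evidence. Take your increasing tools from the positive curves and your decreasing tools from the negative ones.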